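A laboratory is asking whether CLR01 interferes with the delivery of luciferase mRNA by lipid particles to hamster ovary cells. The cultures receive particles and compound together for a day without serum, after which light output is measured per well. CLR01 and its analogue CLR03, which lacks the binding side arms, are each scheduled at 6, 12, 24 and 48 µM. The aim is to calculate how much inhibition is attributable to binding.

A well's light output is roughly the number of healthy cells multiplied by the output per cell. Set the vehicle signal to 1. A tolerated CLR01 dose leaves a fraction r of that signal. If CLR03 has no effect on delivery but leaves only a fraction v of the cells, its signal is about v. Therefore:

Apparent inhibition against CLR03 = 1 − r/v.

This equals the true inhibition, 1 − r, only when v is 1. If r were 0.6 and v were 0.75, a 40% effect would appear as 20%.

Lack of binding does not ensure that v is 1. Serum-free human fibroblasts can lose viability above roughly 17 µM CLR03 while tolerating 50 µM CLR01. Support for that boundary is sparse, and hamster cells need their own titration.

Measure MTT and nuclei for each compound under the delivery conditions, and accept doses retaining 90% of vehicle. Form the ratio only at equal, accepted doses. For higher CLR01 doses, report 1 − r with viability, leaving binding dependence unassigned. Dividing by cell count is no substitute, because stressed survivors may also express less luciferase.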